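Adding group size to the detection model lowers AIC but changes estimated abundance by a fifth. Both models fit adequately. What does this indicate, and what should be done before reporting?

This most likely indicates size bias: large groups are detected farther away, so they are overrepresented in the sample. Accounting for that usually lowers abundance relative to using the observed mean group size. Both models can fit adequately because the fit tests assess only the distances.

First confirm that detectability increases with size, and that individual abundance is calculated by summing each group's size divided by its own detection probability, then scaling to the study area. Multiplying estimated groups by the raw mean size puts the bias back, and is the first suspect if abundance rose.

If groups are loose patches, observers may split near ones and lump distant ones, which mimics size bias and can inflate both estimates. Plot total individuals in equal distance bands. If totals stay flat while sightings decline, and a few huge groups are not hiding a drop, use a strip transect over that range instead.

Otherwise, refit using log group size, with tighter truncation, and without the few largest groups, comparing AIC only on identical data. Inspect the detection probabilities too, since values below about 0.1, or more than a few below 0.2, give single sightings too much weight. A useful cross-check is the simpler model with size-bias regression, or with mean size taken from groups near the line.

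If these agree, report the group size model with its confidence interval, and give the other estimate as a sensitivity result. If the AIC gain is under about two or the effect rests on a few groups, average the size-corrected models and bootstrap by transect, so that the interval includes model uncertainty.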